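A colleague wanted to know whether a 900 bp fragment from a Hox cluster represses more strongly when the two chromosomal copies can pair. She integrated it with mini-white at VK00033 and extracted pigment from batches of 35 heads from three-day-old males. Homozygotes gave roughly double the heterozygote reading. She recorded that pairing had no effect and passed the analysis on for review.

The conclusion needs a measured baseline. Depending on the landing site, mini-white can far exceed a doubling with no fragment present. She should measure both zygosities of the empty reporter at VK00033 alongside her line, again in three-day-old males, and calculate (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote). Scores clearly above 1 indicate pairing-sensitive silencing. Should the empty reporter double, her fragment scores 1 and her reading holds at this site. Should it rise eightfold, the same data score 4. For now, her entry should read "undetermined."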